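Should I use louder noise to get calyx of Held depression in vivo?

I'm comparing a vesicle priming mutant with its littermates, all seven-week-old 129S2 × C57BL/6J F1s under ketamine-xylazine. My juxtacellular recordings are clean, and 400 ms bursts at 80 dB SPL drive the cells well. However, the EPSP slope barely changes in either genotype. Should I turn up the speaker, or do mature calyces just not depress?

Your F1 cross is the likely problem. Its cells fire about twice as fast in silence as those of C57BL/6J, so the synapses are probably depressed before your burst begins. Louder noise won't restore that baseline. Move the allele onto pure C57BL/6J, record at 30–60 days, and check auditory brainstem responses. Plot late-burst slope divided by pre-sound slope against spontaneous rate, comparing genotypes separately below and above 20 Hz. Strain data are sparse, so try wild types first: the slow-firing cells should end near 60% of baseline.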